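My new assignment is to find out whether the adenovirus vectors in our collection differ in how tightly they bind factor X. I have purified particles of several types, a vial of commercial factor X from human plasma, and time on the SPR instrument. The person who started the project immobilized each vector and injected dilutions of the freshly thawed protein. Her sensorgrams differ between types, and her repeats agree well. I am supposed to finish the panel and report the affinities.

Binding curves made with plasma factor X can reflect contaminating factor Xa, an active protease that disturbs some adenovirus types but not others. Using one vial therefore doesn't make my comparison fair, and her repeats could be reproducing an artifact. A gel could miss the traces, and size exclusion would barely separate them.

So I'll treat the protein for the entire panel with 125 µM GGACK for 30 minutes on ice. This blocks the Xa active site covalently while sparing the Gla domain that binds hexon. Then I'll dialyze away free inhibitor at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, dialyzing the vectors separately to match. Before collecting kinetics, I'll remeasure the concentration and confirm inactivation with a chromogenic Xa substrate.

I can't correct her numbers, because this interference is only a practical observation, with no established size or direction. To see whether it affected us, I'll compare inhibited and mock-treated protein on each vector. That needs fresh surfaces, since capsid cleavage, if that is the cause, would be permanent.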